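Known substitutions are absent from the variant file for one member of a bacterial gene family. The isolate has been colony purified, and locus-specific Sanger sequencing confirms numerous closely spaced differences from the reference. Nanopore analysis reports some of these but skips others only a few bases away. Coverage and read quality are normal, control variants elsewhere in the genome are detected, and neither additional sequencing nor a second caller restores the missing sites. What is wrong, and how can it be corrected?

Most likely, reads from another family member are mapping to this gene, which can happen when similar copies differ densely from the reference. Where the paralogue carries the reference base, its reads dilute the substitution and a haploid caller may report nothing. Neighbouring substitutions shared by both copies are still called. More depth preserves the mixture, and most callers inherit the problem.

Inspect every copy in IGV with soft clips shown, alongside the unfiltered VCF. Look for mixed bases at the missing sites, with one allele matching a paralogue. Coverage can stay normal because copies exchange reads.

To correct it, keep only reads spanning the gene and unique flanking sequence, check that enough remain and the mixtures disappear, and build their consensus. Alternatively, assemble with Flye, polish with Medaka, and identify the gene by its unique flanks. Check the result against Sanger and derive the substitutions from a global alignment to the reference copy. Calling variants with Medaka's matching model may also recover them, though how reliably is uncertain.

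Resolve the paralogues too, even those without calls. Remapping to the corrected sequences should give clean pileups. If mixtures persist, suspect an extra copy, and sequence and assemble a locus-specific amplicon.

If you instead see paired gaps, the aligner may have represented the substitutions as neighbouring insertions and deletions. Apply the calls with bcftools consensus and compare with Sanger. If they match, only the notation differs, and a haplotype-aware comparison such as vcfdist will reconcile them.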